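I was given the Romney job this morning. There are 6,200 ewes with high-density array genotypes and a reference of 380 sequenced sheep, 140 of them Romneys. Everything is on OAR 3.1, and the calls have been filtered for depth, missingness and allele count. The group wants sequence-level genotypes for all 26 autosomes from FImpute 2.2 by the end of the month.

Those filters judge variants singly, so they won't reveal a stretch crowded with variants but nearly bare of array markers. A few such megabases can kill a whole chromosome's run.

Before writing inputs, I'll tally both kinds of site per megabase and compare them with each chromosome's median. With this assembly and version, chromosome 10 at 70–74 Mb comes out of both genotype files and the map, and the indices get renumbered. That exclusion rests on thin evidence, so I'll see whether my tallies look odd there too. Any other chromosome that dies loses its worst flagged block before I request more memory.

The MHC, around 25–28 Mb on chromosome 20, stays in with a warning. I also expect weak patches on 4, 7, 14 and 21, and near chromosome ends.

Finishing won't prove accuracy. I'll split the sequenced Romneys into fifths, hold each out in turn at array density, and plot the correlation between true and imputed genotypes by megabase. My handover will mark windows under about 0.7 as unreliable and anything removed as untested.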